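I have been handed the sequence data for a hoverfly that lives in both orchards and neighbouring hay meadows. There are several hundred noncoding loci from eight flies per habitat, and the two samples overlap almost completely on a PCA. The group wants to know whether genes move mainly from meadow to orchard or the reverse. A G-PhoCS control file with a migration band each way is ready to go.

That overlap makes me cautious. If these flies are nearly one breeding pool, their genealogies may say little about which way lineages moved. Beyond roughly one effective migrant per generation, G-PhoCS can give a tidy posterior whose size and direction change with the seed.

So I need at least three independent chains. For each, I will calculate Nm = M × θ / 4 both ways, taking the mutation-scaled migration rate M and the receiving habitat's mutation-scaled size θ. If either value passes about 1, I will distrust both. Every chain gets its own table row, and conflicting chains stay unpooled.

To name a donor habitat, I would also need simulations matching our population sizes, split time and sampling, with one-way and equal exchange from Nm = 0.01 to 10. Replicate fits must recover the true direction without inventing asymmetry.

I will check FST too, expecting it near zero. If Nm is high and the replicates or simulations fall short, my answer will be "high gene flow, precise amount and direction unresolved."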